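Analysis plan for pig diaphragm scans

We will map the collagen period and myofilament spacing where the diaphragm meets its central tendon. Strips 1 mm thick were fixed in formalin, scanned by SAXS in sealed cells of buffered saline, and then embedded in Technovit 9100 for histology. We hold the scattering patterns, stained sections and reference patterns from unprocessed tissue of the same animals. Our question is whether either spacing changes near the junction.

We will fit both sets of peaks at their native positions. When muscle is scanned after embedding in Technovit 9100, collagen peaks can vanish and myofibril peaks can move to about 1.4 times native q. Our strips entered the resin only after scanning, so it cannot have affected these patterns. Wet, formalin-fixed tissue should scatter much like native tissue, and shifted windows would be misplaced.

1. We will inspect the unprocessed references and record their peak positions. Even unprocessed muscle can lack lattice peaks, so this establishes what signal the source material offers.
2. We will start the (1,0) and (1,1) fits at the reference positions, expected near 0.17 and 0.30 nm⁻¹, without rescaling.
3. After refining those starts on summed equatorial sectors, we will fit two Gaussians plus background at each pixel, with generous bounds on position and width. Spacings will follow from d = 2π/q.
4. We will locate the collagen orders in summed meridional profiles at q = 2πn/D, starting with D near 67 nm. Once confirmed, their intensity will mark the tendon, and we will compare that outline with the stained sections.
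5. We will obtain D from the fifth and sixth orders, near 0.47 and 0.56 nm⁻¹, because the third can overlap the muscle (1,1) peak. A sixth-to-fifth intensity ratio above the reference value will prompt a check for drying in the cell.
6. We will accept the muscle assignment where the two positions have a ratio near √3 and the scattering runs perpendicular to the fibres.

Both spacings will be plotted against distance from the junction for each animal and reported as values for hydrated, formalin-fixed tissue. Distances will come from the scan coordinates, since later processing may have shrunk the histological sections. Comparison with the references will show whether fixation introduced any small offset.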